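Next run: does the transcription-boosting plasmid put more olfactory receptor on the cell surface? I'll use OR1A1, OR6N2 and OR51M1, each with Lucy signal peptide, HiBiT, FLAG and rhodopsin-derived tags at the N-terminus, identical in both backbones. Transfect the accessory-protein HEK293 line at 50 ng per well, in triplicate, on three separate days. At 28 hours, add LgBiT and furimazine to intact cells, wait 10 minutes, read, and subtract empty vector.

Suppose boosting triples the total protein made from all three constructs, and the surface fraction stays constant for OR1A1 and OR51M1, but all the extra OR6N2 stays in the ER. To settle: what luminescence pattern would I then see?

LgBiT cannot cross intact membranes, so only HiBiT exposed outside the cell gives light, and receptor held in the ER stays dark. The N-terminal tags could affect odorant responses, but this run measures surface abundance, and both backbones encode the same tagged protein. Any effect on signalling therefore leaves the comparison intact.

After empty-vector subtraction, OR1A1 and OR51M1 should each give about three times their unboosted luminescence, since the same fraction of three times as much protein reaches the surface. OR6N2 should stay at about its unboosted level, even though its surface fraction falls to a third. The expected boosted-to-standard ratios are roughly 3 for OR1A1, 1 for OR6N2 and 3 for OR51M1.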